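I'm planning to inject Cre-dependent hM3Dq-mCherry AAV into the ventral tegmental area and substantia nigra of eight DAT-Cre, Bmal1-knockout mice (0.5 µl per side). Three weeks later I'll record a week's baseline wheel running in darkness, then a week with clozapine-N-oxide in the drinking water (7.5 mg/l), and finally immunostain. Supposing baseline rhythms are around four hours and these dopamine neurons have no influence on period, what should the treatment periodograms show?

The treatment periodograms should still show their main peak at around four hours, with no consistent shift from each mouse's baseline. Ultradian rhythms are less precise than circadian ones, so expect fairly broad peaks that wander somewhat in either direction between weeks. There should be no stable 24-hour peak, since the mice lack Bmal1 and have no light cycle.

Could a week of clozapine-N-oxide alter the period by itself? Some is converted to clozapine, so the dose matters. A 25 g mouse drinking roughly 4 ml daily takes in about 30 µg, or roughly 1 mg/kg spread over the whole day. Only a small fraction becomes clozapine, which mice clear within hours, so it should not build up. Shifting the period would require appreciable, sustained action at native dopamine or serotonin receptors, which is unlikely at that exposure.

Activating the dopamine neurons may well increase running and change the height of the peak. But if those neurons have no influence on period, its position will stay near four hours.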